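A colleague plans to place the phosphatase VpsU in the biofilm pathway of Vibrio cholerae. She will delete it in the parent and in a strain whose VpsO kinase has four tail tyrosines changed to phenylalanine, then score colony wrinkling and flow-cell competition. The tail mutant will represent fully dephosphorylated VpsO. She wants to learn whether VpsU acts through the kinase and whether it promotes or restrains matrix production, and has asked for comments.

Replace the tail mutant with a catalytically dead VpsO that keeps all its tyrosines.

In at least one V. cholerae strain, a particular four-site phenylalanine mutant makes roughly 25-fold less polysaccharide than its parent, whereas the dead kinase makes more. They also diverge in flow-cell competition. Taking the tail mutant as the product of VpsU action would suggest that the phosphatase restrains production, when it actually supports it. Deleting VpsO is no solution, since that nearly eliminates output.

I suggest these steps.

1. Assemble the parent, a Walker A lysine-to-alanine VpsO mutant, the VpsU deletion, and the dead kinase in that deletion background. The last strain tests whether the phosphatase defect requires kinase activity.

2. Measure polysaccharide by immunoblotting spotted dilutions from independent cultures. Wrinkling can conceal an increase, and competition can conceal a decrease, so both should be supporting observations.

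3. Blot for VpsO in every strain. These mutations change its abundance, which must be considered alongside output.

4. Blot for phosphotyrosine. Look for an increase in the VpsU deletion and its loss in the double mutant. With VpsU present, even active kinase can give no detectable signal.

5. Read the strains together. The pattern to look for is higher output from the dead kinase, lower output without VpsU, and a colony defect that the dead kinase overrides. This supports VpsU relieving inhibitory phosphorylation by VpsO, without saying which tyrosines are responsible.

6. If she still wants the tail mutant, measure its output and VpsO protein alongside the parent and dead kinase in at least three independent cultures. It can provisionally represent the unphosphorylated state only if both mutants shift output the same way and loss of protein cannot account for the shift.

I recommend proceeding with the four strains in step 1 and drawing the pathway from them.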